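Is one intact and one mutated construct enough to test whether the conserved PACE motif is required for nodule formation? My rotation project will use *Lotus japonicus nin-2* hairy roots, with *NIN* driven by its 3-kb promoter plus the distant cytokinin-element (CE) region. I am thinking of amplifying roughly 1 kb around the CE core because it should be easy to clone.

Clone the 5-kb CE region for both constructs: 2,399 bp upstream, the 472-bp core and 2,231 bp downstream. With that fragment, nodules still form after PACE is mutated. A 1-kb piece also rescues, so your control would look fine, but the mutated version then seems to lack nodules, as far as uncounted pictures can show. You would mistake a limitation of your construct for a requirement. Count all nodules separately from infected ones, because infection does suffer. Use the 5-kb pair, and do not call PACE essential for nodule formation.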